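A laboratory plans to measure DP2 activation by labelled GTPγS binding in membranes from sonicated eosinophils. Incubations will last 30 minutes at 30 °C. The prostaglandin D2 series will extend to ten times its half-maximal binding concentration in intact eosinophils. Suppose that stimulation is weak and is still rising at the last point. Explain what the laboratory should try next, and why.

The design uses a property of whole cells to set the limits of an experiment on their fragments. Wherever binding is sensitive to cellular integrity, this can put most of the response outside the tested range, making low occupancy resemble low activity.

Here sonication separates the reference value from the assay. A curve that is still climbing suggests too little agonist, so it would be premature to conclude that eosinophil membranes contain little functional DP2.

Prostanoid receptors, DP2 among them, can become much less sensitive to agonist after cells are disrupted. Related receptors show this even with unamplified sensors in matched buffer, which points to lower affinity, although its cause is unknown. The evidence comes from HEK293-derived cells and is inconsistent between laboratories, so its relevance to sonicated eosinophils must be tested.

The laboratory should plan for a midpoint 10 to 30 times higher, and run eight half-log points from 0.3 to 1,000 times the intact-cell value, keeping solvent constant. It should inspect basal counts, because extra agonist may not help if activity is already high. A plateau at higher doses would show that the first range was too short. To attribute that to affinity, it should compare ligand dissociation rates in intact cells and membranes side by side, and report each value with its preparation.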